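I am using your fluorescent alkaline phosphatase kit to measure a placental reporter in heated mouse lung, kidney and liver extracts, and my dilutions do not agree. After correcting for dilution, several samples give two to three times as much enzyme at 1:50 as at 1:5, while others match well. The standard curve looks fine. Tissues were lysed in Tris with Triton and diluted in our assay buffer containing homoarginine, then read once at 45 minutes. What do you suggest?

My best bet is that the 1:5 wells are beyond the linear range, through substrate depletion or detector saturation. A single read at 45 minutes hides this, and only the more active samples would disagree. The other likely cause is interference from the extract, such as haemoglobin absorbing light or phosphate inhibiting the enzyme.

Run two mismatched samples and one good one at 1:5, 1:15, 1:50 and 1:150, reading every two minutes.

- If the concentrated wells flatten over time, dilute further or use the initial slope. Lower the gain if they hit the reader's ceiling.
- If the traces are straight but the corrected rates disagree, spike in a known amount of placental enzyme. Recovery below about 80% suggests interference, so dilute further or desalt, and perfuse future tissues to remove blood.
- If the 1:50 wells are barely above blank, the dilution factor may be magnifying background. Subtract a matched buffer blank before multiplying, and use a less dilute sample.

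Keep Triton and homoarginine concentrations equal across samples and standards, and include heated reporter-negative extract for each organ to reveal surviving endogenous activity. Mouse kidney can retain high activity of its own despite heat and homoarginine. Even once your dilutions agree, treat a high kidney reading as probable background unless it clearly exceeds kidneys from several reporter-negative mice and is backed by tissue staining or reporter mRNA.

Report values where two successive dilutions agree within about 20%. For existing data, provisionally use the 1:50 results if they are well above blank and within the standard curve.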